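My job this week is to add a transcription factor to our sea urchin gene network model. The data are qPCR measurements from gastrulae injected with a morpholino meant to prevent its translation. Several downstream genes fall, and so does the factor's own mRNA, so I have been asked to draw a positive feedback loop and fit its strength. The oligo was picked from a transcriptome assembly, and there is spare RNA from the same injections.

I should test the factor's splicing before fitting any loop. The feedback argument assumes that the oligo leaves the RNA intact. If it causes mis-splicing followed by nonsense-mediated decay, the mRNA would fall without any autoregulation.

First I'll place the target on the genome. Within an internal exon, it could cause skipping, even over the start codon. Across a junction, it could cause retention through a match of only a dozen or so bases, though how often that happens is unknown.

Next I'll run RT-PCR on the spare RNA from the surrounding exons, seeking products short by an exon or long by an intron. A large intron needs an internal primer. Any long product must remain after DNase, be absent without reverse transcriptase and exceed sibling controls. I'll sequence unexpected products for stops and normalise the correct product to a reference, remembering that decay can hide abnormal bands.

If splicing is disturbed, these data cannot give me a feedback strength. The loop stays provisional until a non-overlapping morpholino reproduces the drop with normal splicing of this gene and its close paralogues.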